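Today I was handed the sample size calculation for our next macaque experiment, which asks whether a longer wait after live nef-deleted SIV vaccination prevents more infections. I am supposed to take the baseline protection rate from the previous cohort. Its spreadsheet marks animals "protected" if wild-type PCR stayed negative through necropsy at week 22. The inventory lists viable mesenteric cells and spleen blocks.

That baseline could be inflated, since an infection suppressed early might also read "protected". I need the protein missing from the vaccine as my marker. I'll request node T cell assays with Nef peptides exclusive to the challenge virus, plus blinded wild-type Nef staining of spleen. Animals showing only reproducible traces get their own column, probable controlled or cleared infection, between viraemic and fully negative. These assays have little validation, so I'll ask for vaccine-only controls and calculate the sample size with that column counted each way.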